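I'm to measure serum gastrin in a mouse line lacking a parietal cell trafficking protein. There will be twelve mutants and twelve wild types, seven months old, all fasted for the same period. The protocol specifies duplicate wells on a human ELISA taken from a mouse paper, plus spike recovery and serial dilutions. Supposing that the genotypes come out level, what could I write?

What catches my eye is that the tool was developed on one version of the thing I'm counting, and I'll be giving it another. Whatever lacks the expected features tends to be scored as absent. Scabies slides get called negative that way, when readers looking for whole mites dismiss severed legs as debris.

My reader is an antibody, and mouse gastrin might be what it passes over. I could end up writing "unchanged" about mutants whose gastrin has doubled. Poor recognition is only a guess, since weak sensitivity or serum background could flatten the difference too.

Either way, a human kit can have mouse citations and still miss established mouse hypergastrinaemia, and my technical checks can't rule that out. I'll request sera from four mutants that cannot secrete acid and four matched normals, which takes sixteen wells, and keep an unthawed aliquot of everything. I'll calculate the controls' fold change on the log scale first. If it's absent or badly compressed, I'll write "uninformative" and send the reserves for a mouse-validated radioimmunoassay.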